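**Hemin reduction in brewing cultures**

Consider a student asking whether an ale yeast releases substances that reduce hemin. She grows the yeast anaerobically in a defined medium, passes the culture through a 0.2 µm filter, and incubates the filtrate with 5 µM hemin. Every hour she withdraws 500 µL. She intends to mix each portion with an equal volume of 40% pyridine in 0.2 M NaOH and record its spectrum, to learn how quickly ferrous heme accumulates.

Strong pyridine is a concern when it touches intact yeast. A 40% reagent then drives the ferrous signal upward, probably by releasing reductants from damaged cells. Pellets are therefore washed for 1–2 minutes with 10% pyridine in 0.2 M NaOH and removed before more pyridine is added.

Here, filtration removed the yeast before the reaction began. Nothing remains to lyse, so the student should add the 40% reagent directly, as planned.

Because oxidation state still matters, she works anaerobically with fresh, deoxygenated reagent lacking ferricyanide. She mixes 500 µL of sample with 500 µL of reagent, seals 900 µL in a cuvette, and confirms that repeated scans from 500 to 600 nm agree. She then adds 10 µL of 0.5 M dithionite in 0.5 M NaOH and scans again.

After blank and baseline correction, the first A557 divided by the last, multiplied by 100, gives the percentage reduced. Its slope against incubation time is the rate. Uninoculated medium, treated identically, shows how much reduction the medium itself contributes.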